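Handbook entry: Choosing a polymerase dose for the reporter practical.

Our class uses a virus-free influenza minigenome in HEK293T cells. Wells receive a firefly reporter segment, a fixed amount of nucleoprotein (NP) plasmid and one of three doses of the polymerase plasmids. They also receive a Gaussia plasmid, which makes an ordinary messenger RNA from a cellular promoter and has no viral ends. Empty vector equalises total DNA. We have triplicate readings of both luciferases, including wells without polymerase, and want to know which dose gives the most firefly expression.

Most people would divide firefly by Gaussia and compare the doses, and that is the right approach here.

Such ratios can mislead when both reporters are viral segments competing for polymerase and NP. Extra polymerase can then lower both signals while a ratio normalised to single-reporter wells suggests that the weaker segment has recovered. Our Gaussia transcript has no viral ends and is made by the cell's own machinery. There is only one viral segment, so Gaussia can serve as a normal transfection control.

1. Subtract the reading of untransfected wells from each luciferase measurement. This removes the light contributed by the medium, substrate and instrument.
2. Confirm that the readings lie within the luminometer's linear range. A saturated detector would hide differences between doses.
3. Look over the Gaussia readings as you would any transfection control. An isolated low well suggests poor delivery or cell loss, while a decline across doses calls for a check of cell health.
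4. Calculate firefly divided by Gaussia for each well. Working well by well corrects for differences in how much DNA reached the cells.
5. Compare these values with those from wells lacking polymerase. A clear excess shows that the firefly signal depends on the viral machinery.
6. Average the triplicate ratios and divide each mean by the mean at the lowest dose. Report the spread as well, so that small differences are not overinterpreted.
7. Repeat the transfection on another day, and choose the dose with the highest reproducible value. If two doses are indistinguishable, use the lower one to save plasmid.

The highest dose need not win, but any real fall in firefly expression will appear directly in this ratio. Additional wells containing each reporter separately are unnecessary, because there is no competition between segments to measure.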